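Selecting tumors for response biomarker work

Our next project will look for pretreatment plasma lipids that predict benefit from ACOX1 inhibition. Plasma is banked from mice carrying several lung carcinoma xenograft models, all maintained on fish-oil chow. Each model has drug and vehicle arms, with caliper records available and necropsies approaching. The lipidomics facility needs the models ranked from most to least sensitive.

The usual ranking uses growth inhibition, which can label a sensitive model resistant. Under these conditions, cancer cells can disappear while fluid, necrosis and possibly stroma seem to hold the tumor's size. The biomarker search would inherit those wrong labels.

1. Harvest after equal treatment durations so that models are comparable. Weigh, halve, drain and reweigh tumors to separate out fluid.
2. Stain at least three evenly spaced cross-sections for pan-keratin, vimentin and nuclei, with neighboring H&E, to distinguish cancer, stroma and necrosis.
3. Analyze entire sections blind, including torn ones, because fragile tumors may be the strongest responders.
4. Accept only non-necrotic, keratin-positive cancer cells with intact nuclei, as debris also stains.
5. Divide their area by all tissue area, excluding skin and gaps, and multiply by drained weight. This estimates living cancer per mouse.
6. Rank models by their drug-to-vehicle burden ratio, lowest first, treating size as supporting information.
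7. Inspect composition wherever size and burden rankings conflict before releasing the list, because this bias is thinly documented and its magnitude is unknown.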